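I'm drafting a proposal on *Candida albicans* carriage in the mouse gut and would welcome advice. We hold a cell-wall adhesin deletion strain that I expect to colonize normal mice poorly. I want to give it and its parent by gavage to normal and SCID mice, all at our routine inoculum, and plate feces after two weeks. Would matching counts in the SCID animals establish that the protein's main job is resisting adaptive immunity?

Giving everyone the routine inoculum is conventional, but a tie in SCID mice could reflect the dose. Anecdotally, Lyme spirochetes missing the adhesins DbpA and DbpB keep pace with their parent in SCID mice at around 10^4 organisms, a dose that separates them in normal mice, and lose ground at around 10^3.

Start with a small SCID experiment, giving each yeast strain at the routine inoculum and at a tenfold dilution. Plate at two weeks, and look for dependable carriage of the parent alongside distinctly lower mutant counts. Give both hosts whichever dose you settle on, since reducing it only for SCID mice would mix up host and dose.

Is this certain to uncover a hidden defect? No. Masking hasn't been established for yeast or for gavage, and adaptive immunity might truly be what removes your mutant.

So keep the routine inoculum if the strains differ at both doses, and switch to the dilution if they differ only there. If they tie twice, try nearer the parent's minimum colonizing dose before making the claim.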